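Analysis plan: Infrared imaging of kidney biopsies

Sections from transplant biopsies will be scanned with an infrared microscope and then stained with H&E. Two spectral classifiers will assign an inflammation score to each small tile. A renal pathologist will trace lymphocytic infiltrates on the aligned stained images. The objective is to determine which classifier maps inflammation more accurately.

Untraced tiles will be considered unverified, because tracings can skip entire infiltrates and thereby penalize the more sensitive classifier. Before accuracy is calculated, untraced tiles scored highly by either classifier will be shuffled with an equal number of random tiles and a sample of traced tiles. A second pathologist, masked to scores and tile groups, will grade their infiltration from 1 to 3. Grades exceeding the random controls (one-sided rank-sum test) and resembling traced tiles will be taken to indicate omissions. No label will change on classifier output alone.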